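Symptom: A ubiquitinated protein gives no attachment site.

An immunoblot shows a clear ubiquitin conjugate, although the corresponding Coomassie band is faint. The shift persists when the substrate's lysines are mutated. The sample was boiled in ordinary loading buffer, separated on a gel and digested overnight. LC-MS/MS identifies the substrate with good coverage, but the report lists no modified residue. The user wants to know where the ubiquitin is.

Likely cause: Ubiquitin may be on cysteine, serine or threonine. These linkages can survive boiling and in-gel digestion when abundant, but partial loss can hide a scarce conjugate. Repeating the same preparation will not separate loss from absence.

Remedy:

1. Search again for 114.0429 Da on all three residues as well as lysine, including charges three and four.
2. Denature fresh sample in SDS at room temperature. Exclude thiol reductants, which cleave thioesters, and iodoacetamide, which can imitate diglycine.
3. Incubate an E2 and its active-site serine mutant with E1, ubiquitin and magnesium ATP for 30 minutes at 37 °C and pH 7.5. Process them beside the sample, with no-ATP controls.
4. Expect both standard sites, with accurate precursors, localising fragments and blank controls. Otherwise, repair the preparation.
5. If only the substrate fails, consider Arg-C Ultra plus Lys-C for 3 hours at pH 5 and 37 °C. This is unproven for diglycine, so compare digests on the standards.

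Working standards do not prove that a missing site is absent. Low occupancy, poorly detected peptides and other modifications or linkages remain possible.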